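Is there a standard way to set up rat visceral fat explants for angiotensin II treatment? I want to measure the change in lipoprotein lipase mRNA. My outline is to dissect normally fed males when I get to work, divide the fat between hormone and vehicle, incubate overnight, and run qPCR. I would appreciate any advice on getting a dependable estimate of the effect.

The fold change you measure tomorrow comes partly from the hormone and partly from the condition of the rat when you removed its fat. Suppression depends on phospholipase C β4, whose level rises and falls over the day. Perirenal fat responds when collected six or twelve hours after lights-on, but expect no detectable effect from lights-on or mid-dark collections, even with fed donors. Arriving at work usually puts you near lights-on, and mid-morning has not been tested.

Look up your room's schedule and, on a 12-hour light cycle, begin euthanasia six hours after the lights come on. Provide food right to the end, because an overnight fast can abolish the response. Keep depots apart, pair treatments within each rat, and include 1 µM angiotensin II for 12-24 hours.

Treat this timing as a default based on limited work in young males, and check it against a lights-on collection yourself. If suppression is missing, try 10-100 nM phorbol myristate acetate. It bypasses the phospholipase and should lower the transcript if the downstream pathway is intact.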